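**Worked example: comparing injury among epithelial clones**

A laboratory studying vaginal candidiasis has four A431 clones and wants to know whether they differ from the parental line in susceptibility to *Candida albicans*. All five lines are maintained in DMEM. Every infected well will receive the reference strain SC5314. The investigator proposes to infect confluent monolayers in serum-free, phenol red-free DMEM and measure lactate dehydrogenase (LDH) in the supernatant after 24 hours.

The infection medium must allow the fungus to form hyphae, because hyphae and their candidalysin cause the injury. This becomes a problem when clinical vaginal isolates are compared. Most filament poorly in serum-free DMEM and can appear harmless, so such panels are better tested in serum-free, phenol red-free RPMI-1640.

Here the only fungus is SC5314, which filaments and causes reproducible damage in DMEM. The investigator should proceed as proposed.

Grow the five lines to comparable confluence, change to the serum-free DMEM, and give each the same number of yeasts per cell. Include uninfected and detergent-lysed wells for every line, since clones may differ in spontaneous release and total LDH content. After 24 hours at 37°C in 5% CO₂, confirm that hyphae are present and that uninfected monolayers are intact. Centrifuge gently and assay the supernatants.

For each line, calculate cytotoxicity as 100 × (infected − uninfected)/(lysed − uninfected). Compare each clone with the parental line across independent experiments.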